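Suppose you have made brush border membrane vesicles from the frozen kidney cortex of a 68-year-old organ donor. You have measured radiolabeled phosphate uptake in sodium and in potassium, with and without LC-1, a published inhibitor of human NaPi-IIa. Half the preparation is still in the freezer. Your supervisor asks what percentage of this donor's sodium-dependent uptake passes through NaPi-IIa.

Thaw that other half. LC-1 blocks all three SLC34 transporters, so in human vesicles it overstates NaPi-IIa by roughly 20–40 percentage points, the share carried by NaPi-IIb and NaPi-IIc. You need a selective inhibitor such as BAY-767. Run vehicle, BAY-767 and LC-1 side by side, subtract potassium uptake from sodium uptake for each, and call the results V, S and P. Your NaPi-IIa percentage is 100 × (V − S)/V. LC-1 then divides the rest, with 100 × (S − P)/V belonging to NaPi-IIb/c and 100 × P/V to transporters outside the family.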